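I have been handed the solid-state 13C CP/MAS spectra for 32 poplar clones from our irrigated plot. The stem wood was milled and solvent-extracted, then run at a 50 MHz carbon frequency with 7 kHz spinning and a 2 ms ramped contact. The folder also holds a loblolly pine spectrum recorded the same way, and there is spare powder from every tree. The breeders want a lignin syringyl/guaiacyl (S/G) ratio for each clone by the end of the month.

My first thought is to scale the pine to each poplar's 148 ppm shoulder, subtract it, and call the remainder S. That would order the clones about right, but it would roughly halve the ratios and squeeze them together. Softwood has its own shoulder near 153 ppm, which hardwood G lignin probably does not match, so I would be removing real S signal. I need constrained peak fitting instead.

1. I will model S carbons 3 and 5 at 153 ppm, and G carbons 3 and 4 at 148.5 and 146.5 ppm, adding any neighbors that overlap my window.

2. I will start with pseudo-Voigt lines that are 90% Gaussian and 10% Lorentzian. Starting values matter, and ideally they come from two-dimensional carbon correlation spectra of 13C-enriched wood. Having none, I will estimate widths from the pine and my most S-rich clone, a reasonable but untested substitute.

3. I will fit one representative spectrum, letting positions move only about 0.1 ppm and widths and shapes change slightly.

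4. Then I will lock every position, width and shape, and fit all 32 spectra with only amplitudes free. This keeps overlapping peaks from trading area by shifting or broadening.

5. From the fitted areas, S/G = A(153) / [A(148.5) + A(146.5)]. Each unit contributes two carbons, so no correction is needed.

6. I will repeat everything about seven times from different starts, varying the Gaussian fraction from 90% to 10%, and report the mean and standard deviation. A deviation of 0.1–0.2 is normal and reflects fitting sensitivity, not accuracy.

Our acquisition settings make equal S and G cross-polarization a fair assumption. Still, experience with this approach differs between labs, so I will inspect residuals for the highest and lowest clones and send several powders for HSQC. Agreement would only be supportive, since HSQC is semi-quantitative. I will not calibrate against thioacidolysis, which sees only ether-linked units and tends to read high.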